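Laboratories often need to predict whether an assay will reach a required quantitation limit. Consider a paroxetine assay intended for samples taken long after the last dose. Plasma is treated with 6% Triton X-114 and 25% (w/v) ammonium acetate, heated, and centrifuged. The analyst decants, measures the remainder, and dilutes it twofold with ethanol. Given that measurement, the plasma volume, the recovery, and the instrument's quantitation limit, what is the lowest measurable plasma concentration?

The prediction depends directly on the extract volume:

Plasma limit ≈ instrument limit × D × Vs/(r × Vplasma).

Here D is the dilution factor, Vs is the surfactant volume, and r is fractional recovery. The decanted remainder cannot be assumed to equal Vs. Ammonium acetate at 20–30% can produce aqueous layers both above and below the surfactant, and the lower one survives decanting. Carrying it forward raises the predicted limit by a factor of 1 + Vlower/Vs at the same recovery. A lower layer as large as the extract would double the limit and might cause a workable assay to be rejected.

The correction must be made in the tube, because arithmetic removes neither the extra water nor its salt. Locate the viscous phase in a pilot, as this layering has not been established across plasma systems. Where three layers form, decant the uppermost and slowly aspirate the lowest through a microsyringe. Then measure Vs, dilute, and redetermine recovery. Confirm the predicted limit with spiked plasma, since the equation ignores matrix effects.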